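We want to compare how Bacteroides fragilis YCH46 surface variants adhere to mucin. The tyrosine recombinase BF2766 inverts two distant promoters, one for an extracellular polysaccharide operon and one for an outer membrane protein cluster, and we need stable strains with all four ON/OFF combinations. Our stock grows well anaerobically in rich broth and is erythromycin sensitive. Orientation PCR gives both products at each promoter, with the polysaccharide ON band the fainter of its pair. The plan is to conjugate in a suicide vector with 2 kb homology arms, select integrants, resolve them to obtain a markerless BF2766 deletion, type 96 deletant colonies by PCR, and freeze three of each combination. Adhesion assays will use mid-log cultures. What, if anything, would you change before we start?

Deleting the recombinase should freeze both promoters, and your erythromycin-sensitive stock and 2 kb arms suit the usual allelic exchange. Another recombinase might act on these sites, but nothing you describe suggests that. Using mid-log cultures is sensible too.

The harder question is what will be there to freeze. Your PCR describes a whole population, and seeing both orientations at each promoter doesn't show that all four combinations are common. Endpoint bands are also poor measures of abundance, so the faint polysaccharide ON product could represent a fifth of the cells or well under one percent.

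The deletants will then have a different history from that stock. Each integrant starts from one cell, and its descendants can switch only until resolution removes the gene. If switching is slow or favours OFF, your 96 colonies could largely be siblings with the same one or two combinations. Picking more would help little, and double ON is the class I would most expect to miss.

Ancestry also matters for adhesion. B. fragilis switches its capsular polysaccharides independently of BF2766, so a rare class recovered from one lineage could carry a distinctive capsule. Three sibling isolates would agree nicely while you credited the wrong surface structure. Starting from a common parent reduces that risk, although capsule switching will continue.

I would keep the deletion but add a step to generate the combinations afterwards. Take one verified deletant, express BF2766 from a constitutive promoter on a curable plasmid, and passage three independent cultures to let the promoters reshuffle. Then cure the plasmid, streak to single colonies and do your typing, aiming for one isolate of each combination from each culture. Confirm that each frozen strain is plasmid-free with only one orientation at each promoter, and type the capsule promoters in the cultures used for adhesion. I am fairly confident this improves your odds enough to justify the extra conjugation, though how rare the missing classes would otherwise be is still an estimate, and double ON may remain a minority.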